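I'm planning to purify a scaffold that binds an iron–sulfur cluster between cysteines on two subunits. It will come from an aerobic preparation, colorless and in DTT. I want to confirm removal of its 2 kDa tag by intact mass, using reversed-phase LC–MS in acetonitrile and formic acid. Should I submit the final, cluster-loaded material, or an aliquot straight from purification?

Measuring the mass of a supposedly empty protein does raise a question, because the surroundings may already have supplied a substitute for the missing ligand. Scaffolds like yours can purify as dimers, probably because a colorless stray metal joins the cysteines. That misleads you if the measurement preserves the bridge and you interpret the size as the unloaded state.

Your acid and organic solvent will unfold the protein and release metals from its cysteines. You may well have a bridged dimer in the tube, but you'll weigh individual chains, and each either has the tag or doesn't. Loading a cluster would add nothing, since the acid destroys that too. Submit the aliquot straight from purification.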